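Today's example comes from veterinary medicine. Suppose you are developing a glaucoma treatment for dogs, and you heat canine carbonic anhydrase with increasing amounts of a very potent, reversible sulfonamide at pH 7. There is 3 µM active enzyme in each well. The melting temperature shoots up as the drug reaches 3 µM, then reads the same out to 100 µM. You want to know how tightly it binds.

Resist fitting that flat stretch. Equilibrium predicts a continuing rise, so including it can inflate Kd tenfold or more. The drug may simply let go too slowly.

Instead, pin your ligand-depletion model to two points, the drug-free melt and the first saturated melt, keeping unfolding parameters and binding enthalpy fixed.

This empirical fix needs validating for your enzyme, so weaken binding at pH 5 and measure again. Correct both results to intrinsic constants using the pKa values of the sulfonamide and zinc-bound water. If they differ beyond roughly twofold, your answer remains unconfirmed.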